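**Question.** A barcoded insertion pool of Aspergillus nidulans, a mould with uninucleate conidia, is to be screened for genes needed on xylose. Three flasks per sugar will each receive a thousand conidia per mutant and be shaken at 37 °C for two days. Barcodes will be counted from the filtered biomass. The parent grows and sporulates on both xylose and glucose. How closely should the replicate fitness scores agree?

**Model answer.** Losing mutants during pipetting is unlikely with a thousand spores of each.

More important is that the competitors grow as connected masses that never disperse. Where descendants cannot remix, an accidental head start may become a large share of the harvest. Here, lucky germlings could dominate the mycelium, making unlucky ones look defective on xylose.

That is probably why liquid screens of Trichoderma atroviride give replicate correlations near 0.1, against roughly 0.6 for new conidia harvested from agar. The evidence covers only that species, so poor agreement in Aspergillus is a suspicion to test.

Make plates the provisional choice, and pilot them beside the flasks. Split fresh conidia into a starting reference and inocula for 1% xylose and 1% glucose agar, then harvest and mix each replicate's new conidia. Compare the formats on replicate correlation as well as depletion of known xylose mutants. Require hits to be depleted against both the reference and the glucose plates, which filters out general sporulation defects.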